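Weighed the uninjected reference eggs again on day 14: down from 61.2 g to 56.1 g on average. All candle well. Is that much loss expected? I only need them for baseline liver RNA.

Yes, that is normal. You have lost 5.1 g, or 8.3%, which is about 0.6% a day if the first weight was taken at setting. That projects to roughly 11% by day 18, in line with the usual target of 11 to 13%. It is simply water leaving through the shell, and with good candling there is no reason to adjust the humidity or doubt them as a baseline.

For the RNA, sampling consistency matters much more. Collect on the same embryonic day as whatever you are comparing them with, and at a similar time of day, because liver expression changes quickly in late development. Take eggs from the incubator a few at a time, alternating groups if you are sampling others alongside.

Decapitate the embryo or follow your approved method, and aim to have the liver preserved within a few minutes. Take the same lobe each time and avoid puncturing the gallbladder. Snap freeze pieces of 20 to 30 mg in liquid nitrogen and store them at minus 80°C. If nitrogen is awkward, put pieces under 5 mm thick into five to ten volumes of RNAlater overnight at 4°C before freezing.

Embryonic liver becomes quite fatty, so a phenol-based extraction followed by column cleanup and DNase works well. If you use columns alone, start with only 10 to 15 mg. Keep a spare piece of liver, plus a scrap of tissue for PCR sexing, since sex can account for some of the variation between baseline samples.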